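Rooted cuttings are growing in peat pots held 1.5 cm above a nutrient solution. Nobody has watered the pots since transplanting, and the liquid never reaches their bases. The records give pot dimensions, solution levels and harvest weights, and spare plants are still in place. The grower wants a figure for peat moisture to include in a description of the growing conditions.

Calling all this peat dry could put the figure 40 percentage points too low. Pots dry until roots reach the solution, but wet roots can then cling together, forming channels. Water rises roughly h = 15/r, with both in millimetres, so a channel of radius 0.5 mm lifts it 30 mm, twice this gap. Just three bundled roots can keep peat above 70% water by volume.

That figure rests on limited observations, so measure it. Group undisturbed pots by whether their roots are unconnected, separate or bundled. For each group, report its frequency and 100 × grams lost on oven drying / pot volume in cm³.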